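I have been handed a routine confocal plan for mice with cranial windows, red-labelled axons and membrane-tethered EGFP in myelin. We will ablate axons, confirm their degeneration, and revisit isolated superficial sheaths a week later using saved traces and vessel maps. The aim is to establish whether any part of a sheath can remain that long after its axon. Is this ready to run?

Mistaking a neighbour for the original sheath is the natural worry, but these are isolated and mapped. I also notice that we are following injured objects by their brightness, and fading can pass for disappearance. Certain mutant microglia lose so much of their identifying marker that standard sorting risks leaving them out. In myelin, axon loss can leave faint bridges that show by two-photon yet look like gaps by confocal, so summed fragments probably exaggerate loss.

That may well happen in our images. To mislead me, though, it needs a claim that rests on the dark stretches, such as length lost or number of breaks. Our claim would rest on the pieces we do see. One bright piece proves that some sheath has outlasted its axon, and missed membrane would only mean that more remains. I will run the confocal plan as written.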